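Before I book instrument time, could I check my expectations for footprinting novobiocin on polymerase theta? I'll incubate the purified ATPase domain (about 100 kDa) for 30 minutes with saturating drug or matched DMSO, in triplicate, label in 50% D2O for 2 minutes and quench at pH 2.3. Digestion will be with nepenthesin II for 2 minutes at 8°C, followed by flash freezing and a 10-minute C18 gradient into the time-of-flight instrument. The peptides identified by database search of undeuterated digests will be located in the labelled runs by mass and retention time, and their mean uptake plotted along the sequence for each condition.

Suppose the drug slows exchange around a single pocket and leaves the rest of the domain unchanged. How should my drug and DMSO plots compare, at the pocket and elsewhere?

What stops me is that every identified peptide goes straight into the plots. Identification in an undeuterated digest doesn't mean it can be measured cleanly after labelling. Nepenthesin will cut a 100 kDa protein into several hundred peptides or more, often in multiple charge states, all crowded into ten minutes. Deuteration then shifts and widens their envelopes. With only mass and retention time to go on, some will overlap and some will be matched to the wrong peak.

Would that cancel between conditions? Where two unaffected peptides overlap consistently, it mostly will. But a pocket peptide mixed with an unaffected one will have its protection diluted, and a distant peptide overlapping a pocket peptide can inherit its shift. If the software picks different peaks in different runs, the difference can go either way. At 50% D2O, real protection might be roughly 0.5 to 2 Da, and a wrong assignment can easily be that large. Triplicates won't remove interference that recurs every time.

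So I'd expect lower uptake with drug around the pocket, possibly in several separate sequence stretches, but with uneven protection there and scattered false differences elsewhere among otherwise matching values. Those could look like allostery or a second site.

Book the time, but screen the peptides before plotting. Check envelope shape, mass error, retention time and charge-state agreement, drop failures from both conditions, and trust regions supported by overlapping peptides. The plots should then coincide except around the pocket.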